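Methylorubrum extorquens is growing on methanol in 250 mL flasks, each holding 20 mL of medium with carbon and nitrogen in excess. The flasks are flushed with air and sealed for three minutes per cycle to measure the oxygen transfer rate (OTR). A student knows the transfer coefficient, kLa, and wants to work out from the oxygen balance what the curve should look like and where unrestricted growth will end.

Most people would first draw an exponential meeting a flat ceiling, and here that is right. Transfer obeys OTR = kLa × (C* − C), with dissolved oxygen C and saturation value C* proportional to headspace oxygen. With feeds of only a few percent oxygen, respiration lowers C* appreciably, which probably helps round the curve over hours. These flasks receive air, so the fractional loss is small and C* is effectively constant. Demand thus rises exponentially until C approaches zero, then stops at kLa × C*. Read that sharp corner as the end of unrestricted growth.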